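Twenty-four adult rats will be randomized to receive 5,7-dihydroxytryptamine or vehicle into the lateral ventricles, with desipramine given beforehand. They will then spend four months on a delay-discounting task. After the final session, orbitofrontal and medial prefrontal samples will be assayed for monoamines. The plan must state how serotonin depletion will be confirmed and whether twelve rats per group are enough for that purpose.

Depletion will be confirmed in terminal tissue from the behavioral animals. A four-month delay would be a concern after infusion directly into cortex, which largely spares raphe cell bodies and can allow orbitofrontal serotonin to return to sham levels. These rats receive ventricular infusions, which also damage the cell bodies. A loss of roughly four fifths or more can therefore be expected to outlast testing, and no additional early cohort is required.

For each region, we will compare raw serotonin concentrations between lesion and vehicle groups using a two-sided Welch test. We will report the difference with its confidence interval and give the lesion mean as a percentage of sham. Noradrenaline and dopamine will be analyzed in the same way to assess selectivity.

For 80% power at an alpha of 0.05, the required group size is approximately 16 × (SD/difference)² + 1. Assuming an SD of 30 percentage points and an 80-point deficit gives four after rounding up. Twelve per group is ample for the neurochemistry, even with some attrition.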